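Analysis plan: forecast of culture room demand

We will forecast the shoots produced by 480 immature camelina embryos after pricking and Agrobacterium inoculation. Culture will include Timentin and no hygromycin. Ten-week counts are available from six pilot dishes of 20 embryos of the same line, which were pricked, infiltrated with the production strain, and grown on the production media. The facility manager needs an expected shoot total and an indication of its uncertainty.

The forecast will scale the pilot mean directly. For each dish, we will divide adventitious shoots by starting embryos, retaining dead and unresponsive embryos in the denominator. Expected demand will be 480 times the mean of these six values.

We considered whether the pilot could systematically understate demand. That concern arises when bacteria are left out, because inoculation can stimulate shoot formation in pricked camelina embryos even when it does nothing for intact ones. Our pilot embryos were both pricked and infiltrated with the production strain, and were cultured without selection. Any stimulation or damage is therefore already in the counts, and no correction factor or further pilot is needed.

Dishes will be the replicates. The 95% confidence interval for mean yield will be the mean plus or minus 2.57 standard errors, and both limits will be multiplied by 480. We will book space provisionally at the upper limit and confirm rooting needs by a count during elongation. The forecast covers all shoots, regardless of whether they carry the transgene.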